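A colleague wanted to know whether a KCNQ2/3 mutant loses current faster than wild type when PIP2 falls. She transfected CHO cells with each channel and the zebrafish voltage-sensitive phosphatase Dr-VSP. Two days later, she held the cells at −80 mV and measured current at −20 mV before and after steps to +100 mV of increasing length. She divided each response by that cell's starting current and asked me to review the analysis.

Her normalisation is appropriate. A starting current becomes a poor reference when the enzyme has already been working during expression. That can happen with rapamycin-recruited Pseudojanin, which is always catalytically active. Together with its membrane anchor, it can nearly eliminate a sensitive current such as KCNQ1/KCNE1 before any drug is given. Labs differ on this, so anyone using that system should first compare uninduced current density with a phosphatase-dead control.

She used Dr-VSP, however, which needs strong depolarisation to switch on. It is essentially inactive at the cells' resting potential in culture and at her holding potential. Her first measurement therefore precedes the depletion, and she has no need for a set of recruitment controls.

She should carry on dividing the current after each step by the current before it, allowing full recovery between steps. She can then plot that fraction against time spent at +100 mV, find each cell's half-decay time, and compare mutant with wild type. Faster loss would be consistent with lower apparent PIP2 affinity.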